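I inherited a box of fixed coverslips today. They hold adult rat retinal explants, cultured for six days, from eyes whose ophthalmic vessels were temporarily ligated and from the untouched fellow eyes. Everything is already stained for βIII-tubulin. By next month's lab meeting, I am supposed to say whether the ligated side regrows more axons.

The natural first move is to mask the explant and total the bright pixels around it. But ligation causes ischemia, after which more astrocytes and Müller cells crawl onto the coverslip. Some carry βIII-tubulin, so I could get a convincing difference from glia alone.

I need to add GFAP and a nuclear stain. Shape will not settle it, because long glial processes can resemble axons and often show no nucleus.

With the labels hidden, I will draw a contour 200 µm outside each explant and count the fine, unbroken fibers crossing it that have tubulin but lack GFAP. Glia may reach that far, so the marker still matters there. I must not simply erase GFAP-positive pixels, since axons often travel along glia. Those overlaps need confocal sections.

I will average five to eight attached, similarly sized explants per retina and pair the eyes by rat, reporting glial spread separately. If restaining fails, I can offer provisional counts of clearly traceable fibers and explain that any area increase could be axonal, glial, or both.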